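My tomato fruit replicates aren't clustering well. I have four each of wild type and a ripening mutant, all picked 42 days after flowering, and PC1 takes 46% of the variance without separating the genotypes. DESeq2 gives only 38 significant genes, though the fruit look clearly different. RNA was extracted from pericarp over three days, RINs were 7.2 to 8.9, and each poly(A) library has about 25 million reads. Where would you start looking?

I'd start by finding out what PC1 represents, and my best bet is ripening stage. Around 42 days, many cultivars are near breaker, when fruit of the same age can differ enormously in expression. That inflates the variance within groups and leaves few significant genes.

Plot the PCA from variance-stabilised counts, label it by extraction day, fruit colour and RIN, and inspect the 50 strongest loadings at each end. Then work through these possibilities.

- Stage variation should show up in PSY1, ACS2, ACO1, E8 and PG2a, with photosynthesis genes running the other way. Compare these with any harvest photographs. If the wild types range from green to ripe, you probably need better staged fruit.
- Swapped labels are a close second, and become the favourite if you see two tight clusters with mixed genotypes. Check the mutation in each sample's reads in IGV, which takes minutes if the gene is expressed. Relabel only on genotype evidence.
- An extraction batch effect would group samples by day. Use ~ day + genotype in DESeq2, provided the genotypes were spread across days.
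- Uneven dissection would put seed, locular gel or peel genes among the top loadings. One surrogate variable from svaseq may absorb modest contamination, but a badly contaminated sample is better replaced.

Your RINs and depth are fine, so more sequencing is unlikely to help. If one library drives PC1 alone, check its mapping rate, duplication and gene assignment rate, and drop it only for an identifiable fault. Avoid adjusting for a ripening score in the main comparison, because that would remove much of the mutant's effect.

If you need to resample, tag flowers at anthesis at matched truss positions and collect at wild-type mature green, breaker and breaker plus seven days, with mutants of matching age. Use at least four plants per genotype, pool equatorial pericarp from about three fruit per plant at each stage, and balance genotypes across extraction days.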